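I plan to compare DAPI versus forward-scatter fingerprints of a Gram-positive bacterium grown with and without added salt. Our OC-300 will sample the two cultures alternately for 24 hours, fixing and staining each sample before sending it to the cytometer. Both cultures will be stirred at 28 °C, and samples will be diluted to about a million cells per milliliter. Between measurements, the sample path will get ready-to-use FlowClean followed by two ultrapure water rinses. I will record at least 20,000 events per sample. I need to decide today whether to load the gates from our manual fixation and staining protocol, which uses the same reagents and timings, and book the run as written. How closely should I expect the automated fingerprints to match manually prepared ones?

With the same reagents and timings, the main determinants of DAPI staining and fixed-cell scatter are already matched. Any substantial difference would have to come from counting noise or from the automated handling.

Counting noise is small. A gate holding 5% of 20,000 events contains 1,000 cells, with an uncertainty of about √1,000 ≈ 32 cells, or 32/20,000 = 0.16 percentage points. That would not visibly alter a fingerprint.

That leaves handling, so what do automated samples encounter that manual ones never do? They incubate in a path that has just held full-strength cleaner. Rinsing dilutes well-mixed liquid efficiently, but may miss trapped droplets, which could alter cell envelopes and hence both dye uptake and scatter.

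Whether this matters cannot be calculated from the plan. Experimental testing, so far on a narrow basis, shows that undiluted FlowClean can change DAPI fingerprints even after two rinses, while a 1% solution can spare them and remove cells about as well. Surviving droplets are the suspected cause.

The run should not be booked unchanged. Use one part FlowClean to 99 parts ultrapure water, followed by the two rinses, and treat the manual gates as provisional. Accept them once automated and manual preparations of both cultures agree within replicate variation after several wash cycles. Also alternate culture with water blanks, since carryover of around 1 to 4% can remain and pass for a small subpopulation in the other culture.

Confidence is moderate that the gentler wash will give closely matching fingerprints, and low that the original would.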